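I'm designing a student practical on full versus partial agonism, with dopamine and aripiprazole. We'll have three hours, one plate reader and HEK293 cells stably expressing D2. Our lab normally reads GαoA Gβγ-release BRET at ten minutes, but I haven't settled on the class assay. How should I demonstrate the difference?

Be careful with amplified outputs, where a little input can do the whole job. In sea urchin embryos, a brief burst of β-catenin production activates skeleton-forming genes, so blocking all later production barely registers in their levels.

Weak D2 activation can be similarly sufficient at GαoA. Even an agonist reported inactive in cAMP assays can equal dopamine, so predict two full-height curves, and students calling both drugs full agonists.

Experience differs between labs, so pilot both up to 10 µM. If the tops coincide, teach with arrestin recruitment, keeping added GRK2 constant and reading at ten minutes. If students compare the assays for bias, have them use operational-model log(τ/KA) values, subtracting dopamine's in each pathway.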